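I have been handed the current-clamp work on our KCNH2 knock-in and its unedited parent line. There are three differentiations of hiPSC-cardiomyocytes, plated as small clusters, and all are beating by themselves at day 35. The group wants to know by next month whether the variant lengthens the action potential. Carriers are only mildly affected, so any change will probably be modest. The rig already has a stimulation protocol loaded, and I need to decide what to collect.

Above all, I must record each cluster's own beating before I stimulate it, and analyse those beats as fully as the paced ones. Pacing controls rate, but it could hide my effect. If the variant speeds hERG deactivation, less outward current remains late in diastole, so beats start more depolarised, probably changing other channels' availability. A stimulus arrives before that drift develops. I will therefore prespecify spontaneous and paced APD90 as endpoints, testing each at 0.025.

My routine will be as follows.

1. I record 1–2 minutes of stable spontaneous activity without holding current.
2. I pace at 1 Hz for about a minute until APD settles, using 3 ms pipette pulses at 1.2–1.3 times threshold. If spontaneous beats intrude, I use the slowest rate that controls both lines.
3. I try slower rates, down to 0.2 Hz where possible, then 2, 3 and 4 Hz, reporting the fraction captured at each. Long-APD clusters drop out at fast rates, so my comparison belongs near 1 Hz and below.
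4. I average at least ten consecutive stable beats per condition for APD20, APD50, APD90, cycle length, amplitude and maximum upstroke velocity.
5. I measure both the most negative diastolic voltage and the take-off voltage just before the upstroke or stimulus. The first can match while the second differs.

What if only spontaneous APD differs? Rate is an unlikely cause if the longer-APD line beats at least as fast. Otherwise, I compare overlapping cycle lengths. Any correction formula needs checking against my paced data, since it may overcorrect.

A depolarised take-off, slower upstroke and longer APD20, with the take-off gap closing under pacing, would suggest a diastolic mechanism. I would follow up with hERG deactivation kinetics, even if current densities match, and monolayer field potentials at 0.8 Hz.

The mechanism is inferred from limited evidence, so only my own recordings can show how much pacing hides here.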